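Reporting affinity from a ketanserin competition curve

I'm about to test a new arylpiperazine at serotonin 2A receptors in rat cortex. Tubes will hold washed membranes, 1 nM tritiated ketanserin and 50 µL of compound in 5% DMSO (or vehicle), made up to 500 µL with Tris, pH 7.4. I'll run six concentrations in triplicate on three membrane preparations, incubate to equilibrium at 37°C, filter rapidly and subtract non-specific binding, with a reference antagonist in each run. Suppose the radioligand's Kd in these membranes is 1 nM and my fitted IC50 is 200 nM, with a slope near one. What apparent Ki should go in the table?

Converting the IC50 requires that the solvent leave binding essentially intact and that free ligand concentrations stay near their nominal values. DMSO at several percent can disturb membrane binding, but 50 µL of 5% in 500 µL gives only 0.5%. That is ordinarily well tolerated and is matched in the vehicle tubes, so a meaningful shift is unlikely.

Radioligand depletion also looks small. Each tube contains 500 fmol of ketanserin. Assuming roughly 0.2 mg of protein at 250 fmol/mg, there are about 50 fmol of receptors, half occupied at the Kd. Binding thus removes about 25 fmol, or 5%, which changes the calculated affinity by only several percent. The competitor, at 100 pmol per tube at its IC50, exceeds the receptors about 2,000-fold.

With equilibrium reached and a slope consistent with competition at one class of sites, the Cheng–Prusoff correction applies: Ki = IC50/(1 + [L]/Kd) = 200 nM/(1 + 1/1). The table should give an apparent Ki of 100 nM (pKi 7.0), measured against tritiated ketanserin in rat cortical membranes.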